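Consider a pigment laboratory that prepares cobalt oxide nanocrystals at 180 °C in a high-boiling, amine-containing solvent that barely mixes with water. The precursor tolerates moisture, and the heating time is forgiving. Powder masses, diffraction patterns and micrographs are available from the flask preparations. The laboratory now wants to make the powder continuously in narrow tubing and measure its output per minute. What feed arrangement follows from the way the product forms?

Collected powder equals solid formed minus solid retained, and with a single liquid feed, retained solid can plug the tube. Something must keep it moving. By V = nRT/P, one millilitre of water gives about two litres of steam at 180 °C and atmospheric pressure, while the solvent remains liquid. That expansion should propel the reacting droplets.

Therefore, merge precursor at 2 mL/min with water at 1.5 mL/min before heating, omit any back-pressure regulator, and vent behind a hood shield. This mechanism is inferred from ceria alone, so weigh successive fractions and recheck crystal size.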